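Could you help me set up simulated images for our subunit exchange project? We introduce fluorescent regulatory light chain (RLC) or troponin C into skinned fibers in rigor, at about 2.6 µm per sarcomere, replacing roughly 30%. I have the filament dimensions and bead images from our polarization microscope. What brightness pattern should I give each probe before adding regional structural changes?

Make RLC brightest in the P-zone, beside the bare zone, and troponin C brightest in the I-band. Even labeling would miss their preference for sites outside overlap, which here starts about 0.2 µm from the M-line. Strained heads might release RLC more readily, but lattice crowding seems to matter more.

Give each zone an adjustable density and blur with your bead profile. Represent structural changes through orientation, normalized to total intensity. Not every lab sees this pattern, so set its strength from your own fiber images.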